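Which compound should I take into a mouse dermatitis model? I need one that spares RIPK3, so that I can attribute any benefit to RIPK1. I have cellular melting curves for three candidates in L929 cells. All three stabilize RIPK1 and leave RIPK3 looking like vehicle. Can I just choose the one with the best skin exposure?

Not yet, because any of them could be a dual inhibitor. Even GSK′872, which binds and inhibits purified RIPK3, gives vehicle-like cellular RIPK3 curves in the few mouse and human lines examined. Adding it to your blots is therefore unlikely to help.

Run all three against recombinant mouse RIPK3 kinase domain in a dye-based melt and an ADP-detection activity assay, with GSK′872 at 30 µM and 1 µM respectively. Provided it responds in both, keep the candidates that respond in neither. Those probably spare the RIPK3 kinase domain, and you can rank them by exposure.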